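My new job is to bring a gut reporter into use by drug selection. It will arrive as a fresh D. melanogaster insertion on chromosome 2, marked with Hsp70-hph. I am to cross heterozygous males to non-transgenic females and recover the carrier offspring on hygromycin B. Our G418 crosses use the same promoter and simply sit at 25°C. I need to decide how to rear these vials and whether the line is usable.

A hasty run at 25°C could leave empty vials, and I would write off a usable line. Hsp70 leakiness supports G418, puromycin and blasticidin selection at VK00033, yet hph homozygotes in the CP6 cassette there require heat shock. That is where the need and the fix are established. My site and copy number differ, and site probably matters, so I will test.

I will rear heterozygous carriers and matched non-carriers on solvent and on several doses spanning at least 35 to 65 µg/mL, in two sets. One stays at 25°C. The other gets 30 minutes at 37°C, three-quarters submerged, beginning 24 hours after setup and recurring every two days for a week. Then the parents come out and the progeny get two more weeks.

Heat can kill too, so each set is judged against its own solvent vials. I want the lowest dose that kills every non-carrier and spares carriers. If an unheated dose manages that, I skip the bath. If only a heated one does, I heat. Failing both, I adjust doses or ask for nptII.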